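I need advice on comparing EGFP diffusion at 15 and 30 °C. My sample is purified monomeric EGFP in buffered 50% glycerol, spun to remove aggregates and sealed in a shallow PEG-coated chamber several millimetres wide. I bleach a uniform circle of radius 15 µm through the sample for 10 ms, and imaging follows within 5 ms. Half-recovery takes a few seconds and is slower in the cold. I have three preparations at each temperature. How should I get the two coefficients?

The ordinary one-component analysis will serve you well. It can mislead inside nuclei, where a small slow population, if present, bleaches heavily and lowers the fitted coefficient without any change in the fast majority. Findings on that population vary between labs, and anyone measuring nuclei should check their own residuals for it. Your EGFP, however, is a single purified species in a homogeneous solvent. Glycerol slows all its molecules alike, so there is no second pool to model.

1. Subtract the background, divide the circle's intensity by that of a distant unbleached region, and scale the pre-bleach value to one.

2. Set time zero at the bleach. Your 15 ms of bleaching and waiting is negligible beside a recovery lasting seconds, so the instantaneous approximation is suitable.

3. Confirm the radius, w, in the first image. The chamber is wide enough to count as an unlimited reservoir.

4. Fit each complete curve by least squares to F(t) = F₀ + A exp(−2τ/t)[I₀(2τ/t) + I₁(2τ/t)]. Here F₀ is the intensity just after bleaching, A is the recovery amplitude, τ is the diffusion time, and I₀ and I₁ are modified Bessel functions.

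5. Calculate D = w²/(4τ). As an arithmetic check, it should be close to 0.224w² divided by the half-recovery time.

6. Look over the residuals as for any fit, and make sure the dark circle stays centred, since drift would indicate flow.

7. Average the coefficients within each preparation. Report the mean at each temperature and their ratio, with confidence intervals based on preparations.

You can read a lower D at 15 °C as slower diffusion of the protein as a whole. For comparison, the Stokes–Einstein relation predicts that D scales with absolute temperature divided by viscosity, and your solvent is more viscous when cold.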